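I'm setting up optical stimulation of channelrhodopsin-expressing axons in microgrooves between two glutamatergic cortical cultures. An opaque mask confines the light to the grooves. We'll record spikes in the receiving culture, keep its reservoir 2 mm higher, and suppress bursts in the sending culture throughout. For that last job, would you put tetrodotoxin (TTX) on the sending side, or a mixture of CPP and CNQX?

Most people would first ask about light exciting the receiving cells directly, but your mask takes care of that.

I would ask what each drug would do a short distance beyond its intended compartment. Connected compartments may exchange small amounts, and that becomes costly when the material just across the boundary is both sensitive to the drug and essential to the measurement.

Although light supplies your depolarisation, the spike still travels by sodium channels, which TTX blocks. With electrical stimulation of hippocampal axons, TTX on the sending side wipes out most downstream responses despite an opposing flow, probably by entering the grooves. For your optical rig this is only a reason for suspicion, but such a loss could easily be blamed on weak opsin expression or sparse connections.

Use CPP and CNQX, starting at 50 µM each. They interrupt excitatory transmission in the sending network, and any that reaches the grooves leaves conduction intact. Keep your reservoir difference, disregard the first 20 minutes, and compare identical flashes before and after treatment, with a sham exchange as control. Some backward-travelling and intrinsic spikes may remain on the sending side, but evoked bursts there should stop while the receiving side goes on responding. If it weakens too, look for antagonist reaching that chamber.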